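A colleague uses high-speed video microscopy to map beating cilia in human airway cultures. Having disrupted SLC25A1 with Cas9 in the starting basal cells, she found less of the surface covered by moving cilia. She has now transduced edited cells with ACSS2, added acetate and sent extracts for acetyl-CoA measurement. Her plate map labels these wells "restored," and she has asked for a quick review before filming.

The label is premature, whatever the extracts show. ACSS2 can increase cellular acetyl-CoA without replacing what citrate and ACLY contribute to the ciliated fate. In export-deficient airway cells, these wells may well end up with fewer cilia than the untreated edited wells. She could then wrongly dismiss acetyl-CoA as the mechanism.

The most valuable change is to add edited cultures expressing SLC13A5, half with citrate and half without. Basal cells need this importer because they make hardly any themselves. She should confirm that intracellular citrate increases and look for some, but not all, of the ciliated surface to return by about three weeks. Staining for cilia and measuring FOXJ1 mRNA should accompany filming, since video misses cilia that do not beat.

Her existing wells can become a test of substitution. That requires enzyme-only, acetate-only, combined and untreated conditions in both edited and unedited cells, plus a check on acetate in the base medium. Whether worsening reflects separate acetyl-CoA pools or injury from excess ACSS2 is unsettled, and the unedited cultures will help her assess injury.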